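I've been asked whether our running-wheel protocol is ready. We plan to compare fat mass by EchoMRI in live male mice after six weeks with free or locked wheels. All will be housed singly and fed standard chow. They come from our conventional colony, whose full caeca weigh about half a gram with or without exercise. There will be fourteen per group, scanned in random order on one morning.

Most people would ask about isolation stress in the runners, but the controls live alone too.

I'm more interested in our reading one tissue from a whole-body signal. Anything else that resembles the target gets added to it, which skews a comparison if one group carries much more of that material. This happens with germ-free mice, whose 3 g caecum is variably scored as fat. Neither adjusting body weight nor rescanning without the organ repairs that comparison, so it needs blindly dissected depots.

For the same trouble to arise here, my groups would need very different amounts of caecal contents. They have normal caeca of matching size, and will be scanned intact. There is no enlarged gut to make either group look fatter, so I'll approve the protocol as written: calibrate as usual, scan the live mice, and compare their fat readings.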